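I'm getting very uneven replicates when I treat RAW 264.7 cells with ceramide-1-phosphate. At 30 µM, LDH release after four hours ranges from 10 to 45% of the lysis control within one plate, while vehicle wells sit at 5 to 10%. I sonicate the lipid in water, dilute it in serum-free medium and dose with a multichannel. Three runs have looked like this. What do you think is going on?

My best bet is uneven delivery of the lipid. Long-chain C1P disperses poorly in water and can aggregate further with the calcium and magnesium in medium, so some wells get much more than others. Your consistent vehicle wells make the LDH assay itself an unlikely culprit.

I'd consider these causes, in order:

- The lipid is clumping or sticking to the reservoir. Sonicate the stock warm until uniform, then dilute it into medium containing 0.1% fatty acid-free BSA (about 15 µM) and incubate for 30 minutes at 37 °C. Prepare it fresh in glass and remix before each transfer. Match the BSA in controls and retest 10, 30 and 60 µM, since binding can lower potency.
- Cells are getting a concentrated bolus. Add an equal volume of 2× solution gently down the wall, and check that all channels fill evenly.
- Cell density varies, changing the lipid dose per cell. RAW cells clump and settle quickly, so remix while seeding and skip the outer wells.

To tell these apart, run one plate comparing your current preparation with the BSA version, six to eight wells each, dosed both by multichannel and by single pipette from a freshly vortexed tube. Check confluence beforehand, look for particles afterwards, and include six lysis wells. Improvement with BSA points to aggregation, improvement with single pipetting points to the reservoir or dispensing, and scattered lysis values point to seeding. Spin the plate at 250 × g for 5 minutes before sampling to avoid carrying over detached cells. Your old plate maps may also reveal a bad channel or a trend with dosing order.

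If scatter persists, try a stock in ethanol/dodecane (98:2), with a matched vehicle and much lower doses, as this delivery can itself make lipids toxic.

Don't be surprised if killing falls as the replicates tighten. C1P at similar concentrations promotes macrophage survival and migration, so some of your LDH release may be damage from aggregates.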